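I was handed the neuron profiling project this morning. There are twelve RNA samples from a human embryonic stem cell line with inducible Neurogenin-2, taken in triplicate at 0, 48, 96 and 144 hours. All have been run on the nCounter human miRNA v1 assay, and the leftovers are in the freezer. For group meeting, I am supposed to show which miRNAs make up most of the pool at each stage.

Each count arises when a miRNA is tagged and captured by its probe, so a low number could mean either little RNA or failed detection. I expect plenty of miR-124 in these neurons, and v1 can miss it even when it dominates. Confirming my top hits would never reveal that.

I'll list the miRNAs expected at each stage and check them against the probe list and unfiltered counts. The leftovers go to qPCR for miR-124, any other absentees, miR-302a and miR-96 as anchors, and miR-9 and miR-103 as checks. After positive-control normalization, fold changes of the detected species should match ΔΔCq against 5S rRNA.

If miR-124 was missed, I'll calculate anchor counts × 2^(Cq of anchor − Cq of miR-124) in every sample, using only anchors well above background. Then I'll average the estimates, replace the failed reading, and redo all totals, shares and ranks.

My slide must say that the value is qPCR-derived and approximate, and show both anchors' answers. Evidence for this gap is thin, so running synthetic miR-124 on the panel would be a useful direct test.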